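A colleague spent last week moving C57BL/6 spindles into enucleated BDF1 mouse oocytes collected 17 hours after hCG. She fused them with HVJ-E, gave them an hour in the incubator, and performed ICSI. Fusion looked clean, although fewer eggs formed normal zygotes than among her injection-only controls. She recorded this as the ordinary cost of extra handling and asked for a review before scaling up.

Inject the recipients while they are still intact, and replace their spindles immediately afterward. Aspiration and fusion can activate an oocyte even when HVJ-E is used, so her incubator hour may let meiosis resume without sperm. Reversing the order can bring fertilization close to that of her controls.

She should take a few eggs at a time, inject away from the spindle, and go directly into about 2.5 µM cytochalasin B for 5–10 minutes. After enucleation, she should expose half of each donor karyoplast to HVJ-E for 40–60 seconds and hold it against the recipient membrane, under the zona, for 3–5 minutes. Thorough washing matters because lingering cytochalasin can prevent polar body extrusion.

Laboratories have had mixed outcomes, and younger eggs may gain less. Before scaling up, she should try both sequences side by side on about 80 age-matched eggs each, scoring the fraction of reconstructed eggs with two pronuclei and a second polar body. Staining a few rested, uninjected eggs for tubulin and DNA would reveal early anaphase.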